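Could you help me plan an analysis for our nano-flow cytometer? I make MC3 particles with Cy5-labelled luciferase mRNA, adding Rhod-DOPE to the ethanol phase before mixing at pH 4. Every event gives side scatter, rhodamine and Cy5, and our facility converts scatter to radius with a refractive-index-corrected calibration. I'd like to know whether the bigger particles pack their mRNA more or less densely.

Find out what rhodamine measures before you divide by it. Expect it to follow volume here. Rhod-DOPE is negatively charged, and at pH 4 cationic MC3 probably pulls it into the core along with the mRNA.

1. Dilute until events are single particles, correct for background and spillover, and gate Cy5-negative events separately.
2. Well above the detection threshold, fit log intensity against log radius, obtaining slope a for Cy5 and b for rhodamine. Area gives 2 and volume gives 3.
3. Read packing from a. A value near 3 means roughly constant density.
4. Plot log rhodamine against log Cy5, which bypasses the scatter calibration. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label.

Cy5/rhodamine varies as r^(a−b), so it should be almost flat. Treating rhodamine as area would lead you to conclude that density halves whenever radius doubles.

The dye's location is inferred from scaling alone. Run a batch with labelled PEG-lipid, which does report area, to confirm that your cytometer can return a slope near 2.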